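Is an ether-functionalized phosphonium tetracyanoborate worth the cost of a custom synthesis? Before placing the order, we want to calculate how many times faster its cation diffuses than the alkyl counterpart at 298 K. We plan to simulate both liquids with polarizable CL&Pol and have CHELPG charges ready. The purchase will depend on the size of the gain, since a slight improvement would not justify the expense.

Simulated diffusion coefficients arise from ions wandering under the model's forces, with D equal to one sixth of the long-time slope of mean squared displacement. The gain is R = D(ether)/D(alkyl). If model errors multiply these coefficients by a and b, the calculated gain is R × a/b, which is correct only when the errors match.

That cancellation cannot be assumed. In these liquids at 298 K, CHELPG anion charges give a tendency toward anion aggregation and diffusion several times too slow. The ether cation stays ahead, but the ratio changes with the charge scheme.

We therefore need both coefficients right. Atomic dipole moment corrected Hirshfeld (ADCH) anion charges reproduce experimental density and diffusion when Lennard-Jones well depths are scaled solely between cations and anions. Scaling like pairs too makes ADCH diffusion roughly tenfold too fast.

Why does CHELPG fail? Perhaps its fit poorly determines the buried boron and carbon charges, and induced dipoles magnify the error. Alternatively, ADCH may just offset excessive Lennard-Jones attraction between anions. The choice doesn't hinge on either explanation, so calculate R with ADCH and cation–anion scaling, and base the order on that value.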